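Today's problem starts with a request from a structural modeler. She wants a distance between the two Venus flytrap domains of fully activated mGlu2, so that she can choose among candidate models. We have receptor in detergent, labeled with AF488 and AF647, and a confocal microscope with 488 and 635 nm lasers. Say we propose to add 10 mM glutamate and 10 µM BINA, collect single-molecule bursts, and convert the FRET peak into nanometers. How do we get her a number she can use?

The most important choice comes before any arithmetic: put in 1 µM BINA. When you add BINA to solubilized mGlu2 and illuminate at 488 nm, the fluorescent background goes up. I can't give you a factor, because we know this from practice at the microscope and not from a quantified comparison. But her distance comes from a peak, the peak comes from bursts, and bursts have to stand well above background. Subtracting an average afterward won't remove the noise or bring back molecules you missed.

Have we given up the active state? No. With saturating glutamate, 1 µM still promotes full reorientation of those domains, and the histograms are usable. Occupancy reaches a ceiling, while fluorescence keeps climbing with dose. If you ever need 10 µM, use Cy3B or AF546 at 535 nm, and report the different doses when you compare sensors.

Now for the procedure. Give the wells at least an hour in 1 mg/ml BSA. Bring the receptor to between 30 and 100 pM in Tris-buffered salts, pH 7.4, with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Add the glutamate and the reduced BINA dose. Start the blue laser at 25 µW and the red at 12 µW. Keep bursts of 40 photons or more, with no gap over 0.16 ms and a stoichiometry between 0.3 and 0.7.

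If the baseline is still high, leave out the protein and count photons from buffer, buffer plus solvent, and both BINA doses. Change the solvent if it glows. If only the BINA wells glow, even at the low dose, try a new lot or a redder donor.

Finally, apply your usual corrections, fit the peak efficiency E, and calculate R = R₀(1/E − 1)^(1/6), where R₀ is the Förster radius. Send her that dye-to-dye distance, measured in 10 mM glutamate and 1 µM BINA.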